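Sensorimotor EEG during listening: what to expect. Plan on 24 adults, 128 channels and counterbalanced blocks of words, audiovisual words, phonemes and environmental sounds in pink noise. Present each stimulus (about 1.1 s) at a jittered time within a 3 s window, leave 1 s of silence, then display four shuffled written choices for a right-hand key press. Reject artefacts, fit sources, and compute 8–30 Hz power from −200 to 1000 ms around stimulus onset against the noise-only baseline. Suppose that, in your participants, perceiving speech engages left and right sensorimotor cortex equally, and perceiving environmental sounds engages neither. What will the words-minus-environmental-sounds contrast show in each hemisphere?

My first thought is that a right-hand response could suppress mu and beta power over the left hemisphere before anyone presses a key. To tilt this contrast, though, preparation would have to be stronger for words than for environmental sounds during the first second after onset. The choices appear only about 2.1 seconds or more after onset, and they are shuffled, so participants can't select a key while listening. They can get the hand generally ready, but they do that in both conditions, with the same timing. Whatever anticipation survives baseline correction should therefore largely subtract out.

I also wonder whether words and environmental sounds might differ in difficulty, changing attention and alpha power. That could add a diffuse difference, and some auditory or posterior alpha could leak into the sensorimotor estimates. However, the task and masking noise are shared, and source fitting with 128 channels should reduce that mixing. It would take a large, lateralised difference to erase the effect on one side, and nothing here suggests one. Accuracy by condition would show any substantial mismatch in difficulty.

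Given the stated physiology, I expect words to produce greater 8–30 Hz suppression than environmental sounds in both left and right sensorimotor cortex. The words-minus-sounds power contrast will be negative and of similar size in the two hemispheres, developing over a few hundred milliseconds after onset. Each condition alone may show some left-sided suppression from hand readiness, but the contrast should show no systematic lateralisation.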